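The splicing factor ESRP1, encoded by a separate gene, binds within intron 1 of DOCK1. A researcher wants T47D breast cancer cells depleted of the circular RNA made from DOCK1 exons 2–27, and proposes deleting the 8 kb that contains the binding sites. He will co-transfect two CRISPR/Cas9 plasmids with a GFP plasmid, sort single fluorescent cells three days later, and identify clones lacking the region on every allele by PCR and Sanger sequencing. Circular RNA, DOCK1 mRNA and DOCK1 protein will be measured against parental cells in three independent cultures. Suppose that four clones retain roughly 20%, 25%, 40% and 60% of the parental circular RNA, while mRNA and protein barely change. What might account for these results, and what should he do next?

One possibility is that editing or cloning changed ESRP1 expression, lowering the circle independently of the deletion. However, ESRP1 is encoded elsewhere, and four separate clones would all have to lose substantial activity by chance. That is unlikely to explain the shared fall, although modest differences in ESRP1 or other splicing factors could contribute to the spread from 20% to 60%. Remaining intact alleles could also give a graded result, but his genotyping argues against that, provided it includes a PCR within the deleted region.

The unchanged mRNA and protein argue against general damage to DOCK1 transcription or splicing. The likeliest reading is therefore that the deleted region promotes backsplicing of exons 2–27, consistent with ESRP1 acting there, but is not essential for it. Other binding sites or pairing between the flanking introns probably sustain the remainder, with ordinary clonal variation setting its level. An 8 kb deletion doesn't by itself prove that the ESRP1 sites are the responsible sequences.

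He should go ahead with the 20% and 25% clones as selectively depleted lines, keeping the other two to see whether phenotypes track circle abundance. For those experiments, he should include unedited clones from the same sorting procedure and confirm any phenotype by re-expressing the circle.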